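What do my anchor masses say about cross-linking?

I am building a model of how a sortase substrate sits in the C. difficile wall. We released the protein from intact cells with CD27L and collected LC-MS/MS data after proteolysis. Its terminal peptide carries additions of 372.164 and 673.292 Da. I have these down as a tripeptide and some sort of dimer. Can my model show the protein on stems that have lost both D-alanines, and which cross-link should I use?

Locate the alanine before building either feature. Your monomer probably still has D-Ala at position 4. Although CD27L is called an amidase, stems it releases from intact cells can lack L-Ala and start at D-Glu. A tetrapeptide shortened that way has the same formula as a tripeptide, so your model could omit a residue that is really there.

1. Write out candidates with and without position 1, including dimers trimmed on either or both stems. Positions 1–4 are normally L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, occasionally with Gly fourth.

2. Stop the protein's peptide at the sorting-motif threonine. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly. Positions 2–4 give 372.164 Da, or 358.149 Da with Gly, and positions 2–3 give 301.127 Da. Your dimer fits the 372.164 and 301.127 Da forms joined together.

3. Read the monomer's order from its fragments. Losing 129.043 Da while y ions keep 243.122 Da places Glu first, and losing 89.048 Da places Ala last. An untrimmed tripeptide should lose 71.037 and 200.080 Da. You need several agreeing ions with no explanation in the protein's own residues.

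4. Test the connections. Threonine-containing y ions bearing just 172.085 Da show attachment through mDAP. If the dimer loses its only alanine from a C terminus, that alanine is not bridging the stems, which supports a 3→3 link between mDAP residues.

5. Examine related species, including coeluting ones. Alanine-free stems support trimming. Anything about 18 Da heavier that easily drops the excess may be a water adduct.

If these checks agree, model a D-Ala-bearing monomer and a 3→3 dimer, with stereochemistry inferred from known wall chemistry. Do not conclude that L-Ala is absent in the living wall, since it may be removed during release. Evidence for this trimming is limited, and digesting purified, enzyme-free walls would test whether CD27L is responsible.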